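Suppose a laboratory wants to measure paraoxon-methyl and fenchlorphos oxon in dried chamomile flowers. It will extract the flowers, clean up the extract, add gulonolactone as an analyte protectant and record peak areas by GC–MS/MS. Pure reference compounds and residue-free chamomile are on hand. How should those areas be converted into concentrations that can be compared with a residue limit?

Most analysts would first divide each area by the slope of a solvent curve containing the same protectant. To see what that assumes, follow the signal.

A solvent standard at concentration C gives area kC. A sample that would contain C after perfect extraction retains a fraction E through preparation, and its finished extract responds M times as strongly as solvent. Its area is kEMC, so the reported concentration is EMC.

The usual assumption is that matrix pushes M above 1 and protectant brings it back toward 1. For these two oxons in Daikenchuto, with C18 and aminopropyl cleanup and 0.1% gulonolactone, results instead come out around half the truth, and the loss appears even in extract spiked after cleanup. Matrix acting with protectant might be responsible, as might protectant-independent breakdown in the vial or inlet. A steady proportional loss leaves precision and ion ratios intact, so for chamomile M must be measured.

1. Spike finished blank extract and solvent at the residue limit, with protectant in each. Spiking this late removes E.
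2. Allow the usual standing time and inject them alternately in triplicate. Also inject unspiked extract.
3. Calculate M = (spiked extract area − unspiked area) / solvent area. This measures bias without explaining it.
4. If M is below 0.70, abandon solvent calibration for that analyte. If it is 0.70–1.20 with relative standard deviation at most 20%, retain it only if pre-extraction spikes also pass against fresh standards. Investigate other outcomes.
5. For a low M, try standards in blank extract or standard addition, with matching standing times. Ideally the slope becomes kM, and M cancels.

That cancellation has yet to be demonstrated for this loss, and matrix-matched linearity can fail near a tenth of the limit. Therefore spike separate chamomile portions before extraction, spanning the reporting range, and use the calibration that recovers 70–120% with relative standard deviation at most 20%.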